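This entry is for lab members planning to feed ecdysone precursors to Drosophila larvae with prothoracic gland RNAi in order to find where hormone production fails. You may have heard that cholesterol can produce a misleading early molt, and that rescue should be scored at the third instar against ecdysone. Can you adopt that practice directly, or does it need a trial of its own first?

Adopt it as the default, with the controls below. The protocol is workable, although it has not been shown to beat others. With phm-Gal4, the established patterns are partial, graded rescue for vvl and kni, a jump between 7-dehydrocholesterol and 5β-ketodiol for mld, and complete cholesterol rescue for npc1a. Check before relying on them for other genes, null mutants or later steps.

1. Make each paste from 30 mg dry yeast, 57 µl water and 3 µl ethanol. Use plain ethanol for vehicle, or include 45 µg cholesterol, 200 µg 7-dehydrocholesterol or 100 µg ecdysone. Vehicle matters because some larvae molt once unaided.
2. If obtainable, add 5β-ketodiol (450 µg) and 5β-ketotriol (280 µg) groups. They help separate a jump, suggesting one limiting step, from a gradient, suggesting broad weakening.
3. Raise 30 knockdown or control larvae per humidified apple juice agar plate at 25°C, in replicate. Include an npc1a knockdown. It is rescued by 40 µg/ml cholesterol in cornmeal, so it tests your paste.
4. Record stage and size on day 5, and follow cholesterol groups onward. Resolve any failure of ecdysone or the positive control first, since interpretation depends on both.
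5. Compare third-instar fractions against replicate variation. This matters most, because cholesterol or 7-dehydrocholesterol gets most broadly weakened larvae to a small second instar, probably through residual activity. Try (precursor − vehicle)/(ecdysone − vehicle) as a summary. Values near one mean ecdysone-like rescue, but no cutoff is validated.
6. Before attributing a gradient to pathway-wide loss, repeat at matched doses, since these doses differ and uptake or stability could contribute. Also measure biosynthetic enzyme transcripts in 10–15 third-instar ring glands per sample, delaying RNAi until the second instar with temperature-sensitive Gal80.

Report extra small second instars as partial compensation, and suspect supply when cholesterol restores normal development.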